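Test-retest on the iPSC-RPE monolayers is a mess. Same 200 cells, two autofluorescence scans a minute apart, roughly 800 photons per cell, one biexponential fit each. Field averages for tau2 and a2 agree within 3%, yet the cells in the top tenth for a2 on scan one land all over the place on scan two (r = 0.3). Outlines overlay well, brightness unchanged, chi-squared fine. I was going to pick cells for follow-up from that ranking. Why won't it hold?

Your ranking is most likely dominated by photon noise. Even with a cell's 800 photons pooled, a free biexponential fit trades a2 against the lifetimes, so quite different answers all give a good chi-squared. Averaging 200 cells cuts that noise about fourteenfold, which is why the fields agree. An r of 0.3 suggests only about 30% of the variance between cells is repeatable.

To confirm, randomly split each cell's photons from one scan into halves and fit both. A correlation around 0.2 would fit photon noise alone. A much higher one would suggest real changes between scans.

I'd then try these in order:

- Rank on phasor position or mean arrival time, which need no fit and tend to be steadier at low counts. Keep freely fitted a2 and tau2 for field averages. Phasors don't separate cells better in every system, so check that the new ranking holds across your two scans.
- If you need a2 itself, fix tau1 and tau2 from the pooled field decay, along with the instrument response shift, and fit only amplitudes. Recheck the correlation between scans.
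- Collect more photons by accumulating frames. About 8,000 per cell should bring r to roughly 0.8, provided the cells stay stable. Avoid raising power, since pigmented RPE heats easily.

Pick cells from both scans combined, then confirm them on a third, expecting some regression towards the mean. Check the winners against pigmentation too, as melanin's short lifetime can drive any of these measures. If the ranking still won't hold, the cells may be too similar to select this way.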